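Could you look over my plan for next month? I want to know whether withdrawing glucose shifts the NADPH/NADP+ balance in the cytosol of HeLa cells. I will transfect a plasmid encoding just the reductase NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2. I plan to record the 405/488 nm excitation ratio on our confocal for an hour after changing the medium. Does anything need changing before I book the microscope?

Your signal arises when the reductase passes electrons from NADPH to roGFP2, changing how well the fluorescent protein is excited at the two wavelengths. The ratio therefore describes whichever compartment holds the protein.

That becomes a problem when this fusion is given a targeting peptide for human mitochondria or plant chloroplasts. With the 45-residue linker it fails to accumulate there, and the 30-residue version is needed. Your construct has no targeting peptide, however, and your question is about the cytosol. The long version expresses there and has nothing to be imported into, so recloning would gain you nothing.

Record a baseline and withdraw glucose, keeping a second dish in glucose for the same hour. Run an inactive control with the same linker and the reductase's four active-site cysteines changed to serines, to reveal changes that do not depend on the enzyme. Finish each recording with dithiothreitol for full reduction and peroxide for full oxidation, which set the ends of your scale.

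Book the microscope and use the plasmid as it is.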